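Anything that blocks delivery can make a real response look absent. Cells separated from lipid donors by a fine-pored membrane may acquire no detectable lipid, although unfiltered donor medium works, possibly because large carriers cannot pass. More replicate wells would only repeat the negative result.

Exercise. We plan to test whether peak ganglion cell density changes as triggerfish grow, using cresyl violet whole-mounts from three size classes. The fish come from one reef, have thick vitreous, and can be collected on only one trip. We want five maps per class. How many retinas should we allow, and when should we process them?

Solution. Here too something stands between source and recipient, and averaging cannot restore a signal that never arrives. Residual vitreous is the membrane, and dye is the cargo. If one size class retains more gel, its undercount could pass for a developmental change. An insert can simply be omitted, but vitreous needs dissection, which may fail.

It can adhere most stubbornly along the central meridian, leaving the densest cells pale. This probably fragments a continuous streak and cuts the peak to a half or a third, even with normal peripheral counts. Five per class is therefore too few. No failure rate is established, so keep both eyes and spare fish, and stain the first retinas while collection is still possible. Remove vitreous thoroughly without scraping, compare meridian with periphery, and credit only evenly stained retinas towards your five.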